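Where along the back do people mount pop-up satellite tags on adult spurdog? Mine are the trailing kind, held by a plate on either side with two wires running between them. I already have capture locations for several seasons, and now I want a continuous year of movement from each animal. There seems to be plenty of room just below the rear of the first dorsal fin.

Tracks from tags wired there tend to stop after about six to seven months, because the wires work out through the thin muscle. For a full year, shift the plates forward so that the front wire passes through the cartilage at the first dorsal spine's base. The rear wire stays parallel, in muscle. Use hollow needles, avoiding the hard spine and the vertebrae, and establish the depth on a similar-sized carcass first. Evidence is still sparse, so check recaptured sharks to see whether the wires have moved.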